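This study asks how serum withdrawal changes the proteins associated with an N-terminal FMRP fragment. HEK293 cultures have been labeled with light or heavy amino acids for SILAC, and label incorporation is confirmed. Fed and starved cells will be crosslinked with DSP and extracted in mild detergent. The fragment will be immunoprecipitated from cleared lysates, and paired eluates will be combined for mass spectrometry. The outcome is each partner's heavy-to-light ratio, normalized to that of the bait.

The provisional DSP dose will be 10 µM. The customary 0.5–2 mM can send most of this bait into the discarded pellet, probably by joining RNA-protein assemblies into networks. Isotope ratios would then describe only the soluble remnant, which normalization cannot correct. Because solubility may require about 100-fold less reagent, even a pilot ending at 50 µM would be inadequate.

1. We will dissolve fresh DSP in dry DMSO at 10 mM (4.04 mg/mL) and prepare 100× stocks for final doses of 0.5, 1, 5, 10, 25, 50 and 100 µM, alongside DMSO alone.
2. Washed fed and starved cells will be treated in PBS for 30 minutes at room temperature, then quenched for 15 minutes with 20 mM Tris, pH 7.5. Cell density and volume per dish will stay fixed throughout the study.
3. Cells will be lysed in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Both fractions will be retained after clearing.
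4. Equal cell equivalents will be blotted under reducing conditions for the fragment and its partner, endogenous FMRP.
5. We will plot each protein's pellet-to-soluble ratio against dose and adopt the highest dose before either rises clearly above its DMSO value in either condition. A rise at 0.5 µM will prompt lower doses.
6. We will check crosslinking by seeking larger species on a non-reducing gel and comparing partner recovery with an uncrosslinked immunoprecipitation.
7. After confirming bait enrichment, we will score at least three replicates against identically crosslinked cells lacking bait, then calculate starvation effects for enriched proteins.

The provisional dose rests on one fragment titrated in one cell line, and its benefit over omitting DSP is unproven. Any change in bait, expression level or lysis buffer will trigger a new titration. Hits will be reported as associations that may be indirect or bridged by RNA.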